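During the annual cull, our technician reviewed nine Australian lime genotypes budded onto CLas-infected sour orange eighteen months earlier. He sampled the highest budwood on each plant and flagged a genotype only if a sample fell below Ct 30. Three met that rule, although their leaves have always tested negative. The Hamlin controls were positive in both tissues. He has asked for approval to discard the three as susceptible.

Approval should wait. Sampling high and demanding a strong signal sound cautious, but neither separates susceptibility from DNA that probably arrived from the rootstock. Apical wood occasionally reads almost like a susceptible control without transmitting infection, and qPCR cannot tell live cells from dead ones. The negative leaves are good reason to keep investigating.

He should maintain midrib and flush testing and find out whether the wood is infectious. For each plant, including Hamlin, he should graft two 3–5 cm tip pieces onto healthy sweet orange, saving part of each for qPCR. He should tip-prune the recipients three months on and sample their leaves at months 12 and 24, treating failed grafts as missing. His closing test is to cut the original scions to 5 cm above the union and assay fresh leaves after 30 days, which requires no additional benches.

If Hamlin becomes positive while the candidates' leaves, regrowth and recipients do not, all three stay as apparently resistant, with their stem results noted. Monitoring should continue because faint or transient infection is not excluded. Discarding requires reproducible leaf infection or transmission on a par with Hamlin.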